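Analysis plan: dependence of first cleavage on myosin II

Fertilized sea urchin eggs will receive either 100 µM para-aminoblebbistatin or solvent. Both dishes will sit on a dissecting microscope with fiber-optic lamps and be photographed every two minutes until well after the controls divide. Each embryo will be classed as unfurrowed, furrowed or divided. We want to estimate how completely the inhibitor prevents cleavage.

Cleavage counts from these embryos depend on how much light they have received. Although the drug is described as photostable, 5–7 minutes of intense white fiber-optic light can release its block without washout. Photographing one brightly lit dish throughout could therefore underestimate inhibition, so we will amend the sampling.

The treated culture will stay under foil, and the solvent dish will provide the timing. At each scoring point, we will withdraw 200–300 µL, view it briefly in dim transmitted light and discard it. Only these samples will enter the main estimate. Furrowing and completed division will be reported separately. Elongation or slight constriction about 20–30 minutes after control cleavage will count as compatible with arrest.

The evidence for release is qualitative, comes from one species and sets no safe light level. We will therefore expose spare samples to our lamps for several durations, monitor heating, and compare them with dark siblings at the same temperature. Division confined to lit samples will be attributed to the exposure and reported apart from the inhibition estimate.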